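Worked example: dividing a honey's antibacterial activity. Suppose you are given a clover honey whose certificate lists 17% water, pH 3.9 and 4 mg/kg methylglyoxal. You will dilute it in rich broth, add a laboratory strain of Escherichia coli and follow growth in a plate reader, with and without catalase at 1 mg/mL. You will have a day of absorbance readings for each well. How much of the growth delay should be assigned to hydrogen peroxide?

First consider whether catalase could be relieving anything besides the honey's peroxide. At 1 mg/mL, it usually shortens the delay that reagent methylglyoxal (MGO) causes in broth. Whether this also happens within real honey is unsettled, but it could inflate the peroxide estimate for an MGO-rich honey such as manuka. Such honeys need matched MGO cultures, with and without catalase, and their apparent peroxide contribution is treated as an upper estimate.

This honey contains only 4 mg/kg. Even at 32% w/v, it supplies just 4 × 0.32, or about 1.3 mg/L, of MGO. There is no meaningful MGO inhibition to relieve, so the ordinary comparison is appropriate.

1. Dilute the honey in broth to final concentrations of 1, 2, 4, 8, 16 and 32% w/v.
2. Prepare replicate wells of each dilution with and without 1 mg/mL catalase.
3. Include untreated cultures, catalase-only cultures and sugar-only cultures matched to each dilution. These show normal growth, any effect of the enzyme on that growth, and the delay due to sugar.
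4. Inoculate at 1,000 CFU/mL and read absorbance at 595 nm hourly for 24 hours.
5. Find the time at which each culture reaches 10% of maximal absorbance. Delayed cultures usually reach normal density, so final readings alone would hide much of the effect.
6. Calculate each delay by subtracting the time for the corresponding culture without honey. Use the untreated control for wells without catalase and the catalase-only control for wells with it.
7. At dilutions that delay growth without preventing it, calculate the peroxide contribution as the delay without catalase minus the delay with catalase.

Compare any remaining delay with the sugar control before calling it additional non-peroxide activity. For this clover honey, report the hours removed by catalase as the peroxide contribution, with their replicate scatter, and apply no MGO correction.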